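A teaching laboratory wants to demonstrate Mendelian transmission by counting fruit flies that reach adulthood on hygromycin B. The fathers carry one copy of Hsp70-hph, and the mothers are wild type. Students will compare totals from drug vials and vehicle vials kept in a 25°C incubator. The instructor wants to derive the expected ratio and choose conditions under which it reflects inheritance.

Heat shock at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup. Half the offspring inherit hph, so drug yield divided by identically heated vehicle yield is R = (c + n)/2, where c and n are carrier and non-carrier drug survival. Basal Hsp70 expression can suffice for G418, puromycin or blasticidin yet fail with hygromycin, depressing c. Reducing dose risks raising n, whereas induction raises c. Marker and site both matter, and hph evidence covers one site, so titrate with and without heat until non-carrier controls die and R approaches 0.5.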